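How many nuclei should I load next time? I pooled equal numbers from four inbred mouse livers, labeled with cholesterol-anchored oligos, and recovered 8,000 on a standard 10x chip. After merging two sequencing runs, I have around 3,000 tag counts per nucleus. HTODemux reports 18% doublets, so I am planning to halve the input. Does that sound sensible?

Change the caller before changing the input. Your recovery predicts about 6.4% total doublets, using 0.8% per 1,000. The fraction visible through tags is that rate times 1 − Σp², where p is each liver's proportion, or about 4.8%.

Your depth could explain the gap. Once past their optimum, HTODemux and GMM-Demux can mistake more and more singlets for doublets as reads accumulate. Around 100 counts is generally enough, with noisy libraries a possible exception. At 3,000, I would choose demux_tags from CellBouncer or deMULTIplex2.

The evidence is slim and may not carry over to nuclei, which can also clump, so test it. Keep your barcode list constant, thin the tag reads in triplicate to several levels between 0.1% and 50%, and plot doublet calls for HTODemux and one alternative up to full depth. If only HTODemux climbs away from 4.8%, adopt the alternative.

Then make sure you have not overcorrected. Too few doublets is a risk with hashSolo or a lowered hashedDrops threshold, and too many unassigned nuclei is a risk with hashedDrops defaults.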